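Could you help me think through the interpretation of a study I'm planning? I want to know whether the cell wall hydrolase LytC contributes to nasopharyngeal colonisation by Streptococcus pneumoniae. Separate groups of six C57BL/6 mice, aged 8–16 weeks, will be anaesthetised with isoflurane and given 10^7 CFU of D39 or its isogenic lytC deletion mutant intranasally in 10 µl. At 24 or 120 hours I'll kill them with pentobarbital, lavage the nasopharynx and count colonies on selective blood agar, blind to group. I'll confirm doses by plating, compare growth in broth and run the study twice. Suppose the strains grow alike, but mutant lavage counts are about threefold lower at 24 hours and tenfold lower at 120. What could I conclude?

The first step to examine is delivery. Isoflurane suppresses airway reflexes as well as movement, so some inoculum could reach the lungs, and D39 can invade the blood. To explain the result, systemic illness would have to alter nasal counts severalfold, and differently between strains. A 10 µl dose stays largely in the nose, however, and is a standard way to establish carriage. Substantial invasion would generally produce sick or dead mice by 120 hours. In animals that remain well, it is an unlikely explanation, particularly for a deficit already present at 24 hours.

Recovery comes next. Pentobarbital reaches the nasal bacteria only briefly and at low concentration, so selective killing is implausible. Lavage favours loosely attached organisms, and plating counts a chain as one colony, so a wall mutant could in principle be undercounted. That would require mutant units about ten times larger, or ten times harder to wash out, by day five. Cell separation depends mainly on LytB rather than LytC, and a fixed recovery bias would not produce a widening gap.

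Finally, the wash fluid and selective agar could stress the strains unequally. LytC promotes autolysis at around 30°C, so a wait in cooling lavage fluid would, if anything, cost the parent more and understate the difference. Greater sensitivity of the mutant to the selective agent would also give a roughly constant bias, and would show up if doses were confirmed on the same agar.

The supported conclusion is that LytC contributes to nasopharyngeal colonisation by D39 in these mice. The mutant is impaired by 24 hours and falls further behind by 120, consistent with a role in both early establishment and persistence, without a general growth defect. LytC is not essential for carriage, and these counts do not distinguish poorer adherence from faster immune clearance. Complementation would formally tie the phenotype to the gene.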